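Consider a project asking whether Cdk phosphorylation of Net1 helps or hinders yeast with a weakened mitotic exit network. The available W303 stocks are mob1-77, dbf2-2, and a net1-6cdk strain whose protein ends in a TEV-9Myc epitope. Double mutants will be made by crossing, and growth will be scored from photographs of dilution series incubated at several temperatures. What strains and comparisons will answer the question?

The essential strain is one carrying the substitutions and nothing else. Untagged net1-6cdk suppresses both mob1-77 and dbf2-2 in W303, but the tagged version worsens dbf2-2, according to a brief report. Simply crossing the available stock could give the opposite answer. The tag may be responsible, alone or with the substitutions, or the strains may differ elsewhere.

1. Transfer the substitutions to the native locus in W303, for example by scarless delitto perfetto replacement, and sequence it.
2. Confirm that early anaphase Cdc14 release is blocked. Tagged versions block it too, so this cannot clear the tag.
3. Remove W303's dominant suppressor of mob1-77, which can come from either parent and mimic suppression. Backcrossing in the non-suppressing allele at least five times works.
4. Cross, grow cultures at 23°C, and spot tenfold dilutions of singles and both kinds of double on the same plates. Use temperatures that can reveal enhancement or suppression.

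Agreement means the tag isn't deciding that interaction. Disagreement calls for a tagged wild type and independent isolates. In either case, draw the conclusion from the untagged allele.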